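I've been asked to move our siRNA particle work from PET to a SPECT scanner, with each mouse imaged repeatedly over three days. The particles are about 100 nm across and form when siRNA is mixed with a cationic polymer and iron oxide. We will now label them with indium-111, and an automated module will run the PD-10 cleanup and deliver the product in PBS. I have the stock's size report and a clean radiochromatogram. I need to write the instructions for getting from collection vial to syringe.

Most people would draw the dose straight from the vial, trusting the chromatogram and sparing the delicate complexes further handling. But radiochemical purity tells me nothing about size. The module still exposes the particles to resin and PBS, which can produce clumps a micron or so wide. Any caught in lung capillaries could distort my whole time course.

I'll push the collected product through a sterile 0.22 µm PVDF filter, expecting to lose about a fifth. Then I'll assay the filtrate for activity and read its particle concentration against standards of the same particles. Each volume is dose per kilogram times body mass, divided by that concentration. It must fit our injection limit and leave enough counts for the last scan.

First I'll run the module with nonradioactive indium, sizing after labeling, cleanup and filtration. I want one population, polydispersity under about 0.3, and free siRNA on a gel only when heparin is added. If the main population nears 200 nm, this filter is unsuitable. Support across formulations is thin, so I'll measure our own recovery.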